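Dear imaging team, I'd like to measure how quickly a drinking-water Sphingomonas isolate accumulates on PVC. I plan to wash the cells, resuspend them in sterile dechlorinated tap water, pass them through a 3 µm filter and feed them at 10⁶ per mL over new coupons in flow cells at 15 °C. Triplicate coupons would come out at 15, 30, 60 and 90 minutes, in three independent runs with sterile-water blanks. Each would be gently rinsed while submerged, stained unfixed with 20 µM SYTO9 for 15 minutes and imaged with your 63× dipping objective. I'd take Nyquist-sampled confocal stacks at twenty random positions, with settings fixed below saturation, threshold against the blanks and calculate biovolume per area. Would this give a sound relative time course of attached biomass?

Confocal biovolume is the sum of voxels brighter than a threshold, whether they belong to bacteria or to the coupon. PVC can contribute fluorescence through additives and dye retained in scratches or filler particles. Stained sterile-water blanks account for the typical background, and 20 µM SYTO9 should make cells bright, so the question is whether enough cells will be present to outweigh the remaining variation.

Several other concerns are minor. SYTO9 stains both living and dead cells, which suits total attached biomass. Growth should be negligible over 90 minutes in tap water at 15 °C, filtration removes large clumps, and submerged rinsing avoids stripping cells with an air interface. Optical blur inflates cell volumes, but by a similar factor throughout a relative series.

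Delivery to the surface is more limiting. For cells arriving mainly by diffusion, a rough transfer velocity is a few hundredths of a micrometre per second. At a million cells per millilitre, that gives roughly two or three thousand cells per square centimetre after 15 minutes, even if all stick. A 63× field covers roughly 0.0003 square centimetres, so it might contain one cell or none, rising to a handful by 90 minutes. Swimming or settling could raise this considerably, while poor adhesion would lower it. Meanwhile, if just 0.01% of a surface layer one micrometre thick passed the threshold, it would contribute roughly three cubic micrometres, equivalent to several cells. Early coupons could therefore resemble blanks, and a real increase could be flattened by background or lost in patchiness.

There is a moderate risk that sparse attachment will make the early biovolumes unreliable, so one precaution is warranted. Before the full series, run 15 and 90 minute coupons beside stained blanks and confirm that recognisable cells supply most of the thresholded volume, raising the feed concentration roughly tenfold for all runs if they do not. Once that check passes, the design is likely to give a sound relative time course.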